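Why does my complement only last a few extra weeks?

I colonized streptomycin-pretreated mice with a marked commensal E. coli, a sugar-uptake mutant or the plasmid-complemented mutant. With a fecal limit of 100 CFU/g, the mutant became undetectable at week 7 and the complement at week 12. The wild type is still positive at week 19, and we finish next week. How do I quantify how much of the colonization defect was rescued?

Most people would compare time to the last positive pellet, but that quantifies only rescue of shedding. After two months of negative feces, a complement can still match the wild type internally, sometimes at ten to a hundred times your limit. Your mutant might also remain in part of the gut.

Next week, take a final pellet and necropsy every mouse, including all the negatives. Keep proximal small intestinal, ileal, cecal and colonic contents separate. Weigh, homogenize, dilute and spread them on your fecal selection plates. Use CFU/g = colonies × dilution factor × suspension volume ÷ (plated volume × sample mass), inserting one colony for each detection limit.

Give loads and positive fractions per segment, and compare loads with Kruskal–Wallis and Dunn's tests. Describe rescue separately for shedding, load and distribution, remembering that nonsignificance does not prove equivalence. Confirm colony identity wherever pellet and gut disagree. If selection relies on the plasmid, check for its loss using a chromosomal marker.

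Support for this pattern comes from one strain background, so let those paired counts decide whether it applies to yours.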